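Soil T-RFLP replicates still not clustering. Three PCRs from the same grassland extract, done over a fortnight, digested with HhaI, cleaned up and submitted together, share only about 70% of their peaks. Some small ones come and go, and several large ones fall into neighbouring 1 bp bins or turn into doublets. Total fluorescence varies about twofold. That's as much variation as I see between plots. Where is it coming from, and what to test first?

My best bet is that most of this comes from peak processing, so reanalyse your existing files first. A twofold difference in signal pushes small peaks across a fixed threshold, and rigid 1 bp bins split fragments whose sizes differ by only a few tenths of a base.

Check the size standard calls, exclude off-scale traces and keep roughly 50 to 500 bp. Scale each profile down to the lowest total fluorescence and reapply the threshold, then drop peaks below about 1% of total area. Align peaks by clustering their unrounded sizes, starting with a 0.5 bp tolerance, and compare relative areas using Bray-Curtis. Shared peak counts give tiny peaks too much weight. Replicate similarity of around 85 to 90% is a reasonable target.

Overlay the raw traces to examine the doublets. Peaks one base apart can arise when leftover polymerase or other enzyme activity alters the cut ends, so purify the PCR product before digestion as well as desalting afterwards. Splitting confined to the tallest peaks suggests overloading, which dilution will fix. Variable longer fragments or uncut product suggest partial digestion. For that, digest a fixed 100 ng with 10 to 20 units of HhaI for three hours at 37 °C, alongside a known single-template amplicon.

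If reanalysis isn't enough, run one nested test with three injections of one digest, three digests of one PCR, and three PCRs set up together. The first level where the scatter jumps is the step to fix. If all agree, suspect differences across the fortnight, such as reagents or product storage.

Should PCR be responsible, try diluting the extract tenfold to relieve humic inhibition, add BSA at 0.4 µg/µL, stay at 25 to 28 cycles and pool three reactions per sample. Process the real samples together, with plots randomised across plates. If replicates tighten and the plots still overlap, their differences may be too subtle for T-RFLP, and amplicon sequencing is the next step.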